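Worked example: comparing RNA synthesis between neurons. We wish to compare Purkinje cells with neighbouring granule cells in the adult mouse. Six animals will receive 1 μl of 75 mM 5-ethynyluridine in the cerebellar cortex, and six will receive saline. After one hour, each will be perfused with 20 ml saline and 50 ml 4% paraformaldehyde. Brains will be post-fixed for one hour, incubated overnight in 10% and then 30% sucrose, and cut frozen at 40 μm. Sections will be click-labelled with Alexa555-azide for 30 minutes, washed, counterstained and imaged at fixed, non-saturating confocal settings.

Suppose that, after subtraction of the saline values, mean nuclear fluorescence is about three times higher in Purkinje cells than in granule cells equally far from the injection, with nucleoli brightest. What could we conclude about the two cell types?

My first question is whether the fluorescence really represents RNA. The injection delivers 75 nmol of ethynyluridine (EU), or roughly 7.5 mM if spread through 10 μl, so free label initially far exceeds what is incorporated. However, EU lacks the amino group that formaldehyde readily crosslinks, and a small molecule diffuses out of a 40 μm section in seconds to minutes, against many hours in sucrose followed by washes. Retained precursor would also have little reason to favour nucleoli, whereas new ribosomal RNA should. Saline cannot test this, and an actinomycin D control could, but I think trapped label is a minor contributor.

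Next I compare sizes. With rough nuclear diameters of 12 μm and 5.5 μm, a Purkinje nucleus has about ten times the volume of a granule nucleus. Three times the mean intensity therefore implies something like thirty times the label per nucleus. One hour is long enough for some intron decay and export, so this measures net nuclear accumulation.

Could precursor supply explain that gap? Matching distance should roughly equalise exposure, but millimolar EU may saturate uptake or phosphorylation, leaving the labelled fraction of UTP dependent on each cell's enzymes and pool size. A difference of two- or threefold is plausible and would substantially alter the numerical ratio. To erase the difference per cell, however, it would need to approach thirtyfold, which seems unlikely.

I would conclude that Purkinje nuclei accumulate about three times the concentration of newly labelled RNA, and that Purkinje cells very probably synthesise considerably more RNA per cell than granule cells, with ribosomal RNA a major component. I would report the factor of three as mean nuclear EU incorporation, since an exact ratio of transcription rates would require nuclear volumes and precursor labelling in each cell type.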